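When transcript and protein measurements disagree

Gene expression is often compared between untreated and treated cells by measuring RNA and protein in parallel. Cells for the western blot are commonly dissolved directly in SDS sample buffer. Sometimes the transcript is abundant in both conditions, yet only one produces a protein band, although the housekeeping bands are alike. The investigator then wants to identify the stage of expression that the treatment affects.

Examine solubilization before synthesis or degradation. Even at 4%, SDS may recover too little of a scarce protein to give a band. Housekeeping proteins cannot expose this loss, since their recovery need not match that of the target.

Divide washed cells from each condition, including one known to express the protein, into equal pellets. Lyse one in ordinary sample buffer and its partner in the same buffer containing 300 mM NaCl. Sonicate and heat them identically, blot equal cell equivalents together, and compare whole, unsaturated bands after normalizing for loading.

When salt consistently brings out a band, confirm its identity by knockdown and use that buffer for all later work, including turnover assays. The conditions may still differ, but both can now prove to contain protein. When salt has no effect, retain the ordinary buffer and describe the target as undetectable under the conditions tested.

This practice rests on qualitative evidence for a single protein, RGC-32. The best concentration is unknown, so titrate the salt and re-extract any residue to assess remaining losses.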